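Can treating every candidate identically be unfair?

Some sensors detect a molecule through the refolding of a short DNA strand that binds it. Warming can erase or reverse the signal, probably by changing the strand's starting shape. The best strand at room temperature may therefore be a poor choice at body temperature.

Variants of an ATP-consuming enzyme also change places. A mutant that seems normal after purification without ADP can be overactive after purification with it, possibly through stabilisation or retained ADP. In each case, the ranking depends on a condition that was held constant.

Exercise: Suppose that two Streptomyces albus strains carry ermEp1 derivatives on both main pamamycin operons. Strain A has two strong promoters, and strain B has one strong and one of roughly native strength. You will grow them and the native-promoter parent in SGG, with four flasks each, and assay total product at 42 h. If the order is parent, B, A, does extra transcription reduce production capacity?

Solution: Three differently regulated systems share one fixed condition, and such a design rewards the one nearest its optimum. The strains match the strands or mutants, and sampling time matches temperature or purification buffer. Only the parent is known to peak near 42 h, so A and B may both be underestimated, and the order could later change.

Constitutive in name, ermEp1 derivatives can nevertheless delay pamamycin onset from around 12 h to 24 h and prolong production for days. Sample every 12 h through at least 96 h, extending any rising curve, and measure promoter timing and strength with reporters. If B overtakes the parent, the early harvest misled you. If A stays low at its maximum, investigate operon balance using single replacements.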